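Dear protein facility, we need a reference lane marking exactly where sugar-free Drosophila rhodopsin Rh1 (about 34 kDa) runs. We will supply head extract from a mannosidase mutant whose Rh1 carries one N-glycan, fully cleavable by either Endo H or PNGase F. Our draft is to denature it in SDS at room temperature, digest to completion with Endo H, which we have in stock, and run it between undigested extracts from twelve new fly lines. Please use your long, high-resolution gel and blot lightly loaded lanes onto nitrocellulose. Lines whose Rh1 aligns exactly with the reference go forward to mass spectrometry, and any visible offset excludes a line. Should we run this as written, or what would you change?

Your selection rule depends on the reference running exactly with sugar-free Rh1, so we have considered what else could put an offset between them. Incomplete digestion is one possibility, but your glycan is fully cleavable and you will digest to completion. Aggregation is another, and denaturing at room temperature is the right way to limit it for rhodopsin. Light loading should also keep band distortion small, while nitrocellulose will not alter the separation.

The remaining difference is the digestion product itself. Endo H cuts between the two core GlcNAc residues, leaving one attached to the asparagine. Your reference would therefore retain about 203 Da of sugar, roughly 0.6% of the protein's mass. On an ordinary minigel we would expect that to go unnoticed. On a long gel with sharp, lightly loaded bands, we cannot safely dismiss it, particularly because a sugar can affect SDS binding and mobility beyond its mass. Since any visible offset excludes a line, a slightly slow reference could reject the very lines you want and favour any that retain a sugar stub. Mass spectrometry would catch a false inclusion, but would never see a wrongly excluded line.

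PNGase F removes the whole glycan. Its usual limitation in insects, core alpha-1,3 fucose, does not apply because you know this substrate is cleavable. It does convert the asparagine to aspartate, adding about 1 Da and one negative charge. That could slightly affect mobility, but the charge is small beside that of the bound SDS, and the product is genuinely sugar-free.

Make the reference with PNGase F instead of Endo H, adding excess NP-40 after denaturation so that SDS does not inactivate the enzyme. Keep the rest as drafted. We are certain Endo H leaves a sugar behind; a visible shift is only a risk, but one worth removing under your exact-alignment rule.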